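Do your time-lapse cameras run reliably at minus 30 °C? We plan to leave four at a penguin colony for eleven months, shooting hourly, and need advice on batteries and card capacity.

Treat minus 30 °C as unproven until the exact model has been cold-tested, and I can't confirm a rating without knowing which it is. Many cameras are rated only to minus 10 or 20, while some research trail cameras reach minus 40. Run the complete setup in a freezer at your lowest expected temperature for two weeks.

Eleven months of hourly shooting gives about 8,000 images per camera. At 5 to 10 MB each, that is 40 to 80 GB, so use a 128 GB industrial card rated to minus 40, provided the camera accepts that size.

For trail cameras, use non-rechargeable lithium AAs, such as Energizer Ultimate Lithium, since alkalines fade badly in the cold. Twelve can last the deployment in an efficient model with flash and motion triggering off. Measure consumption, including standby, and allow double. A DSLR usually needs an external AGM battery with solar charging, sized for winter darkness. Ordinary lithium-ion packs must not be charged below freezing.

Add desiccant, fit a snow hood, and anchor each camera above drift height, facing away from low sun. Overlap the views so one failure is survivable, and check that shooting resumes after a power interruption.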